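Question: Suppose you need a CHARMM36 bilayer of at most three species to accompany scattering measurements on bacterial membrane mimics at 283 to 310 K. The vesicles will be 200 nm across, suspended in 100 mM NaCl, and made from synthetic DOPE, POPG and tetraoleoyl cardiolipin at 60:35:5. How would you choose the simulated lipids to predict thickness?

Model answer: Curvature can be neglected, since the vesicles are about fifty times wider than the bilayer is thick.

Using few species in the cold raises the question of what has been left out. Simplifying a mixture can alter its proportions and, probably by removing ill-fitting shapes, tighten its packing. Thus an E. coli extract cut down to its dominant native chains can become too ordered. There, one preserves saturation, with a doubly kinked lipid if necessary, and tries 18:1 Δ9 for Δ11, checking against the full composition because reports conflict.

All of this requires that some chains be discarded or reweighted. These vesicles contain only three species, so a three-species model is already complete, and there is nothing to compensate for.

I would simulate DOPE, POPG and tetraoleoyl cardiolipin with their actual chains, using 60, 35 and 5 molecules per leaflet, at the experimental salt concentration and temperatures.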